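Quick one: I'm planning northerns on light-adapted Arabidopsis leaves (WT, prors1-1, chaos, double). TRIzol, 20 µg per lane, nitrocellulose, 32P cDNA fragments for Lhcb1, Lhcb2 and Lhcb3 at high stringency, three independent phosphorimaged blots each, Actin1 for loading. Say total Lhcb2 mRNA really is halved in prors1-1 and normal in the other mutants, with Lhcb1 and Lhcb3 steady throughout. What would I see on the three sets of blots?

A cDNA probe stays bound through high-stringency washes only where it pairs closely over a long stretch, and the phosphorimager reports the retained label linearly. Lhcb transcripts all run at roughly 1 kb, so any binding of the Lhcb2 probe to the abundant Lhcb1 message would hide in the same band and dilute the drop. However, the three classes differ at very roughly a quarter or more of their coding nucleotides, which is too much mismatch to survive those washes appreciably. Each probe will pick up the near-identical genes within its own class, and that suits you, since you want the total.

On the Lhcb2 blots, you should see one band at about half the WT intensity in prors1-1 after normalising to Actin1, with chaos and the double mutant at about WT level. The Lhcb1 and Lhcb3 blots should each show a band of similar strength across all four genotypes. A twofold drop in such an abundant message is readily measured with 20 µg per lane and three independent blots.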